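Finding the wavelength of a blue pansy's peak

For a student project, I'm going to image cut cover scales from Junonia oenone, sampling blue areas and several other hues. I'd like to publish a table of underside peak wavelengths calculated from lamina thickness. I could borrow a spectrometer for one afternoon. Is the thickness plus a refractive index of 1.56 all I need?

Best answer: Borrow the spectrometer. In this genus, an ideal film calculation can fall about 60 nm short of real peaks, as though the lamina were 20 nm thicker than sectioned. Why is unsettled, and experience differs among labs.

Check both instruments on a known film, then compare calculated and recorded underside peaks and troughs for each hue. Without a consistent shift, publish the calculation unchanged. With one, try adding your own average difference. That is an unproven adjustment and won't tell you the real thickness, so leave some patches out of the average and use it only if their predictions improve.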